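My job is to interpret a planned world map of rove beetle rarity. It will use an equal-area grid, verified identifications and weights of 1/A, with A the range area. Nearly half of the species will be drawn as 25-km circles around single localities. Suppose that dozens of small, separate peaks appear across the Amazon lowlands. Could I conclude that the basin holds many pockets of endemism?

The stock objection is that tropical cells are bigger, but ours will all be equal. I'm more concerned that the index responds to how little we know as well as to what we want to measure. Whatever has more of such a side ingredient looks better than it is. A bacterial mutant can provoke immune cells as strongly as its parent, probably because being swallowed in greater numbers hides a weaker effect per bacterium.

My side ingredient is the single record. One circle covers about 2,000 km², so its beetle outweighs a species spanning 100,000 km² fiftyfold, even if their true ranges match. Those peaks might simply be where people set traps, and I couldn't claim endemism from them.

I would first redraw with 1/(A + c), making c far larger than a circle. The ant value of 60,000 km² is a starting guess for beetles. After scanning from zero to 120,000 km², I'd adopt the lowest value at which trap-site specks mostly disappear and known small centers persist, then report which Amazon peaks depend on that choice.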